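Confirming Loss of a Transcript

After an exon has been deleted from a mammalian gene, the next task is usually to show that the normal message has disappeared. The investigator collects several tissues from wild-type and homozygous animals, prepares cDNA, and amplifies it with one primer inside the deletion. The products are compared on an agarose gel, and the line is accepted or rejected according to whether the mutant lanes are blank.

Band size alone cannot support that decision. Mammalian genomes contain retrocopies, which are spliced mRNAs reinserted as DNA at other loci. A transcribed copy that retains both primer sites gives a full-sized product in a genuine knockout, as happens with mouse Rap1a. Junction-spanning primers also match such copies, and DNase treatment and no-RT controls deal only with their DNA.

1. Before amplifying, search the genome with the spliced mRNA for intronless matches, including those within other genes' introns. Consult alternative assemblies, and do not treat absence from expression databases as silence. If sequence resources are lacking, test intron-spanning primers on genomic DNA, where a cDNA-sized product suggests a copy.

2. Align all copies with the parent, including untranslated regions. Select a restriction site present only in the parental amplicon, or place the primers' 3' ends on differences.

3. Run digested and undigested products from both genotypes. Wild-type tissue expressing parent and copy should show fragments plus an uncut band, while a knockout should show only the uncut band. Loss of the fragments is the key evidence. Digest pure parental product alongside to confirm complete cutting, and remember that heteroduplexes of parent and copy can resist the enzyme.

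4. Clone the knockout product and sequence several clones, since one band may contain several copies. Match variants to genomic loci to exclude polymerase errors. Truly parental sequence suggests contamination, misgenotyping or incomplete deletion.

5. Verify that the product requires reverse transcriptase. Cap-dependent 5' RACE can test whether a copy makes its own capped transcript.

Where no transcribed copy matches the primers, blank lanes are still expected. In either case, use primers outside the deletion to check for exon skipping.

Evidence on the frequency of this problem and the abundance of copy RNA is thin, so check each gene individually. Transcription alone does not show whether a copy makes protein or compensates for its parent.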